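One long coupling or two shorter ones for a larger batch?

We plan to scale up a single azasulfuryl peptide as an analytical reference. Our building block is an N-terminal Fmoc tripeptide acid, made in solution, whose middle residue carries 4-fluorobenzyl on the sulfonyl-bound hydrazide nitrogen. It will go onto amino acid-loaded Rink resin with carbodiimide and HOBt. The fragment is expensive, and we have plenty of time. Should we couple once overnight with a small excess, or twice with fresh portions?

Start with one overnight coupling. A second portion doubles your use of the expensive component before you know whether you need it.

There is a case in this chemistry where the schedule would be the wrong thing to worry about. If the central residue is unsubstituted azasulfurylglycine, the resin can pick up chiefly the N-terminal residue, with the other two missing. Such fragments should get Fmoc on the sulfonyl-bound hydrazide nitrogen, and Alloc at the N-terminus, before activation. Your fluorobenzyl side chain already occupies that nitrogen, so that deletion is not a concern and ordinary N-terminal Fmoc is correct. Installing the side chain in solution also suits scale-up of a single target.

Swell the resin in DMF and agitate it for 18 hours with 1.25 equivalents each of fragment, diisopropylcarbodiimide and HOBt. Wash it, and assess conversion by LC-MS after a small cleavage. Recouple only if appreciable unreacted amine remains. Otherwise, cap, remove Fmoc and carry on with your normal synthesis.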